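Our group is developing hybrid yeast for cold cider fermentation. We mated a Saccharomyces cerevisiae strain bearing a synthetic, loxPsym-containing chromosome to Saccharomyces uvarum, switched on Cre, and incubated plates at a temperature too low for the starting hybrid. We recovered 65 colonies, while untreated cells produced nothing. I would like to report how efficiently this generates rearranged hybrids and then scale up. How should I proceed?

For now, report 65 candidates. The untreated cells tell you that the treatment mattered for growth, which leaves open whether any given survivor recombined. Cells that dodge Cre also dodge its damage, and they can make up most of the colonies. The limited evidence for this comes from haploids. A hybrid's second genome may cushion deletions, so your proportion needs its own measurement.

The most useful change for scaling up is to make survival require an inherited mark of Cre action.

1. In a hybrid with no other functional URA3 or LEU2, install those two coding sequences facing each other, without start codons. Flank the pair with opposed wild-type loxP sites, and supply one promoter and start codon upstream. Cre flips the cassette from Ura+ to Leu+, and its sites cannot recombine with loxPsym.

2. Sample an induction time course, including untreated cells, for Leu+ frequency and viability. Choose a duration that gives useful switching with enough living cells.

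3. Spread on leucine-free plates at a temperature just cold enough to prevent parental colonies. Survivors will probably be scarce.

4. Genotype a random sample, since a flipped cassette does not guarantee a changed chromosome. Use primers flanking loxPsym sites so that inversions register. Sequence some PCR negatives and examine coverage and split reads against both parental genomes. The rearranged share is p + (1 − p)q, where p is the PCR-positive share and q is the rearranged share of sequenced negatives. Give both sets of counts and their uncertainty. You can do this now, as a separate estimate, for your existing 65.

5. Establish cause separately. Backcrossing and following synthetic-specific PCR tags is the usual route, but these hybrids rarely make viable spores. Rely on finding junctions common to independent isolates and recreating them in the starting hybrid. Check nearby transcripts, as losing a 3′ untranslated region can turn down an intact gene.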